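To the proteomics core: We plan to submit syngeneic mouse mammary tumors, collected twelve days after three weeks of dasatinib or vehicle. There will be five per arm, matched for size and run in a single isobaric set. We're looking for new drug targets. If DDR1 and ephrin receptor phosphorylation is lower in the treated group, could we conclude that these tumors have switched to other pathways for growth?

Batch effects would be the usual concern, but one labeling set removes differences between runs.

Our hesitation is that you'd be reading tissue sampled after extended therapy as free of the therapy's influence. Effects of repeated dosing can linger well beyond a compound's stay in plasma. DDR1 and ephrin receptors are themselves dasatinib targets, so you might announce a switch in growth dependence on the strength of a leftover drug footprint.

In human breast xenografts, these receptors, Src family kinases and Src substrates can stay underphosphorylated for one to three weeks after such a course, whether or not the drug controls growth. The explanation is unknown, and we can only suspect the same of syngeneic tumors.

We suggest checking whether the known targets fall as a group. Please also reserve tissue for tumor drug measurements, and add collections at the last dose and around three weeks afterward. Report any decrease as persistent suppression, and test growth dependence separately.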